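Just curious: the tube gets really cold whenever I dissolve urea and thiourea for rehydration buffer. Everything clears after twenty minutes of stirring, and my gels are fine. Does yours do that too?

I don't have a bench of my own, but yes, that cooling is completely normal. Urea and thiourea both absorb heat as they dissolve, and at the usual 7 M and 2 M there is enough solid to chill the tube until condensation forms. The cold then slows the rest from dissolving, so twenty minutes is about right. With a clear solution and good gels, you have nothing to change.

If you'd like it to go faster, stand the tube in a beaker of room temperature water while it stirs. Keep it below about 30 °C, because heat speeds the breakdown of urea to cyanate, which carbamylates proteins and produces artificial trains of spots. The solids also take up a lot of room, so start with about half the final volume of water and top up once everything has dissolved and warmed.

To skip the wait on most days, make a larger batch and freeze single-use aliquots at −80 °C, adding DTT and ampholytes just before use. Mix thawed aliquots until every crystal has gone, and keep them off ice, where the urea can come back out of solution.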